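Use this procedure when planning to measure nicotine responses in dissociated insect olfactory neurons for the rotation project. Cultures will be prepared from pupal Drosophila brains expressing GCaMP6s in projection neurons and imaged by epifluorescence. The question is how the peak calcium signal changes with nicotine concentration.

1. Keep GCaMP6s as the indicator. Several AM ester dyes give little usable signal in cultured migratory locust neurons, where Cal-520 AM is the first choice. These fly cells make their own sensor, so dye uptake, ester cleavage and retention play no part.
2. Record a baseline and a vehicle pulse, which reveal drift and perfusion artifacts.
3. Apply each nicotine concentration with washout between doses, to limit desensitization.
4. Subtract background and divide the peak change by baseline to allow for differing expression. Plot this value against concentration as usual.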